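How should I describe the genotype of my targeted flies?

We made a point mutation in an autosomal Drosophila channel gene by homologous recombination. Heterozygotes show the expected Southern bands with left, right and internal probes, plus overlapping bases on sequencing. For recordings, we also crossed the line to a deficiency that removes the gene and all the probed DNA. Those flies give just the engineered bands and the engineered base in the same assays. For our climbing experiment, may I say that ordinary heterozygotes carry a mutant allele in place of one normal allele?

The flies you bred for recordings provide the evidence you need, and your description is justified.

There is a real reason to hesitate when all the evidence comes from animals with a wild-type homologue. Recombination can leave the engineered copy in tandem with a normal one. If the repeated region is longer than the span examined by your digests, each copy yields a fragment of the expected length. The unwanted normal band then lies on top of the band from the homologue, and the trace is mixed either way. With only those data, you would need a dosage measurement or another cross before claiming replacement.

Your deficiency contributes none of the assayed DNA, however. Everything you detect at that locus in the recording flies comes from the targeted chromosome. Had it kept a normal copy, the normal bands and base would still be there. They are gone, so you can continue without further structural work.

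First, put the wild-type, heterozygous and knock-in/deficiency results together in your validation figure. Mark the probes, restriction sites and extent of the deficiency on the map.

Second, state in the methods that the targeted allele gave the predicted fragments and that no normal sequence was detected at the edited site when it was placed over the deficiency.

Third, generate the climbing flies by crossing the knock-in line to your control strain. Match the genetic background of the controls, and select offspring without balancers, which can affect behaviour.

Fourth, rear the groups under the same conditions and test flies of the same age and sex at the same time of day. Score them blind to genotype, using several independent vials per group.

Finally, compare the groups with the vial as the unit of replication, and report the difference as the effect of the heterozygous knock-in.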